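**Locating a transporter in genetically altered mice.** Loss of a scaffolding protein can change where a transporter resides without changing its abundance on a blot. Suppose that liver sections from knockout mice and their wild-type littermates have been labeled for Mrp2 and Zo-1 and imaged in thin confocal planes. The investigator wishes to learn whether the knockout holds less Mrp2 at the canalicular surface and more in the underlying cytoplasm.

The most useful landmark for this task is the pair of tight junctions flanking the canaliculus. When a perpendicular profile shows two sharp Zo-1 peaks of nearly equal height, membrane lies in focus at both positions. The space between them is less dependable, since the plane may cut through microvilli or open lumen. This is thought, without direct proof, to be why central intensity ratios and canalicular fractions understate redistribution.

Choose profiles from the Zo-1 channel alone, allowing a 15% difference in peak height. Pooling the two sides, integrate Mrp2 over a 0.5 µm window centered on each peak (M), the following 0.5 µm outward (N), and a 1 µm window of deeper cytoplasm (F). The center is not used. The index **M/(N + F)** is smaller when more transporter is intracellular, and the mouse is the unit of replication.

Because the index was developed in rats, confirm that known retrieval lowers it in mice. Inspect the knockout's junctions as well, since the measurement fails if two peaks cannot be resolved.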